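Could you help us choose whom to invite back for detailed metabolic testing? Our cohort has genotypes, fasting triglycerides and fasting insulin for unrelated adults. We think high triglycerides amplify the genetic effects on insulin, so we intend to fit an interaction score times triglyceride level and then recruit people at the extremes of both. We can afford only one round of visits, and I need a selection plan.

Hold the invitations until you have tested the interaction in both directions, each time using the exposure's polygenic score in the product. Your selection depends on which trait is the modifier, and the proposed model cannot tell you.

Triglycerides are heritable. Should insulin modify a genetic value g for triglycerides, the measured level will carry g×insulin. Your interaction score would learn g, leaving roughly g²×insulin in a term meant to predict insulin. That bias persists under robust standard errors and in a second cohort, so you could spend every visit on the wrong groups. The additive triglyceride score does not carry the offending term.

1. Standardize insulin (I) and triglycerides (T). Assign 80% of participants to discovery and reserve 20%.
2. Estimate discovery weights for each dosage from I ~ aⱼGⱼ + T + bⱼ(Gⱼ×T) + covariates and from T ~ dⱼGⱼ + covariates.
3. Give the reserved participants standardized scores S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_T = ΣdⱼGⱼ. Proceed only if S_T predicts T usefully.
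4. Among them, test the product in **I ~ S_add + T + S_int + S_int×S_T + covariates**, retaining measured T as shown.
5. Reverse the roles of I and T throughout steps 2–4, and correct for all directions and trait pairs examined.
6. Assess false positives and power in each direction by simulating null and one-way interactions on your cohort's genotypes, with both constant and exposure-dependent residual variance. This matters because the substitution costs power and has mostly been validated in simulations.

Let the outcome guide recruitment. If only your proposed direction holds, and the reverse test was adequately powered, sample across triglycerides and the interaction score for insulin. If only the reverse holds, under the same proviso, sample across insulin and the interaction score for triglycerides. If both hold, design for possible two-way modification. A signal confined to the measured-triglyceride product may be real or artifactual, so don't stake the budget on it. Even a clear asymmetry will not show that lowering triglycerides would change insulin.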